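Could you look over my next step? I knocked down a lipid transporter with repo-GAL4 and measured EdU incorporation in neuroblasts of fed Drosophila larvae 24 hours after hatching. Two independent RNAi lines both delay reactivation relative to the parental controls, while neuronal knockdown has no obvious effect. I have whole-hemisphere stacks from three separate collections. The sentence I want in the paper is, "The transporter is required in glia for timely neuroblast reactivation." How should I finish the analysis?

Your design fits that sentence, so go ahead with the usual comparison.

A driver's name becomes risky when it is used to assign a phenotype to one glial subtype. At this age, for example, the "subperineurial" driver moody-GAL4 also reaches almost half of the brain's neuropil glia, and a subtype claim would require counting the labeled cells. You used the general glial driver repo-GAL4 and claim only a requirement in glia. That holds whichever subtype is responsible, so you do not need a subtype map.

1. Code the stacks so that the scorer cannot see the genotypes.
2. Divide EdU-positive neuroblasts by all neuroblasts in each hemisphere.
3. Average hemispheres from the same larva, so that each animal contributes one value.
4. Compare each knockdown with its driver-only and RNAi-only controls, accounting for collection, and report the differences with confidence intervals.

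If both lines show the reduction, keep your sentence as written. Describe the neuronal result as no detected effect, since that knockdown may have been incomplete.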